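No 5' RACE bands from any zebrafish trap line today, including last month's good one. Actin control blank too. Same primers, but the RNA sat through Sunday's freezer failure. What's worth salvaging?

Degraded RNA is the best bet, but check before binning it, because a dead reverse transcriptase would also blank the actin, especially if it shared that freezer. Clean RNA often survives a thaw.

Run 0.5 to 1 µg of each sample on a gel, or use a Bioanalyzer, and sort them:

- Samples with sharp ribosomal bands, with 28S about twice as bright as 18S or a RIN of 8 or more, are worth keeping for RACE.
- Partly degraded samples may do for short RT-PCRs, but use them for RACE only if irreplaceable. You need just enough upstream exon to identify the gene.
- Samples reduced to a low smear can go.

Alongside that, make fresh RNA from wild-type embryos and reverse transcribe it next to last month's good sample. Run actin PCR on both, plus some old cDNA that worked:

- If only the thawed RNA fails, re-extract your lines.
- If only the old cDNA works, replace the reverse transcriptase and its reagents.
- If everything fails, replace the PCR mix and primer dilutions first.
- If actin returns but RACE on the good line doesn't, suspect the tailing enzyme, ligase or template-switching oligo, depending on your kit.

Earlier cDNA, PCR products, plasmids and DNA primers are almost certainly fine, so any RACE-ready cDNA from before Sunday is your quickest way forward. RNA under ethanol and samples in TRIzol or RNAlater are also good prospects. Tissue that thawed unprotected is probably lost, and I'd replace enzymes that sat warm.

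Set up crosses tonight in case you need them. Pool 30 to 50 reporter-positive embryos per line when expression is strongest, homogenise in 1 ml of TRIzol, and reverse transcribe about 1 µg the same day. Get last month's good line working before spending reagents on the others, and split the remaining RNA between two freezers.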